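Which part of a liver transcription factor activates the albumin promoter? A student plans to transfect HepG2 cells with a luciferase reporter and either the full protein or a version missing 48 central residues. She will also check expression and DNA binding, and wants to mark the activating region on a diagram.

Most people would first compare the two signals and credit any drop to the missing residues. But light output depends on the activating segment being both present and able to work. A large deletion can disable a segment it leaves intact, as it does for one E1A activity in reporter assays in a single cell line. Expression and DNA binding cannot exclude that here.

It follows that location needs finer evidence. Make gapless deletions of 10 to 25 residues through the region and both flanks, with wild-type and empty-vector controls.

Because those also rely on loss, seek retained function too. Trim from each end and test tagged fragments lacking the region. One that activates with the original specificity shows the region is not essential, whereas dead fragments settle nothing.

Finally, even small cuts alter distance. Refill any inactivating one, particularly between domains, with scrambled sequence of equal length, and retest each activity. Recovery points to a spacer.

If only a flanking cut loses activation and the working fragment includes that flank, mark the flank on the diagram.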